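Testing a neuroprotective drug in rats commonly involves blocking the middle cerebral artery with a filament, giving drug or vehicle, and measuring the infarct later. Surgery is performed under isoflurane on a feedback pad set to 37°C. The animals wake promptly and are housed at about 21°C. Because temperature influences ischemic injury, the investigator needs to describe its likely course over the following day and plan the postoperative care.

Expect unwarmed rats to lose 2–3°C after leaving the pad, including those given only vehicle. Anesthesia widens skin vessels and reduces heat production, and normal regulation does not necessarily return with consciousness. Rapid elimination of isoflurane therefore offers no assurance of a stable temperature. A reasonable prediction reaches about 34.5°C some 45 minutes after waking and climbs back over a few hours, although that recovery time is approximate. An averaged curve will be a little shallower because animals bottom out at different moments.

Fever should enter the prediction only when the preparation is known to produce it. It can arise when ischemia involves the hypothalamus, depending on filament design and occlusion duration. Otherwise, expect something like 37–38°C in hypertensive rats even with postoperative warming.

The evidence for the dip is limited and comes from animals without stroke. Warmer rooms, other strains, other anesthetics and hypothalamic injury can all change it. Five steps establish and control the local pattern.

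1. Run a pilot in sham and stroke animals with implanted loggers sampling about every five minutes. Rectal checks beginning at two hours can miss the entire trough.
2. Record the air temperature next to the cages, which may differ from the thermostat setting.
3. Stand each cage half on a 37°C mat for about six hours, so the rat can move toward or away from the heat.
4. Compare treatments on each animal's lowest temperature, the time taken to reach it, and the time spent below a preset limit such as 36°C. Examine the actual temperatures too, since similar groups may all be cold.
5. Continue recording through 24 hours and prolong warming where necessary. Some animals slip below 35°C after heating stops.

Finally, confirm any drug benefit under measured normothermia. Cooling is protective and might amplify a drug's action even when every group cools equally, although this remains an unproven explanation for conflicting drug results.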